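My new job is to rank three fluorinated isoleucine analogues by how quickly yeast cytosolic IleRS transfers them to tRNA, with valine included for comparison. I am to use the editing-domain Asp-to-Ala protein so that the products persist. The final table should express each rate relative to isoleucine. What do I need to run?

The obvious move is to divide everything by the wild-type isoleucine rate and reuse its time points. But this mutant's steady-state isoleucine charging is down three- to fourfold, and the same change slows the transfer step in a eukaryote-like bacterial enzyme. If that holds for yeast, every analogue would look worse than it is. The order would survive a wrong denominator, but the relative rates wouldn't.

I can't just correct by a factor of four, either, since turnover needn't track transfer.

So I'll preform the isoleucyl adenylate on each protein, mix excess enzyme with one batch of labelled tRNA in the quench-flow, and fit exponentials. I'll double the mutant concentration, going higher if the rate follows. If it is still slower than wild type once saturated, I'll try stretching the times by that factor.

Valine should come out close to isoleucine, as it does in this mutant. The analogues may need their own loading conditions and longer courses. My table will list k(substrate)/k(isoleucine), with both measured on the mutant.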